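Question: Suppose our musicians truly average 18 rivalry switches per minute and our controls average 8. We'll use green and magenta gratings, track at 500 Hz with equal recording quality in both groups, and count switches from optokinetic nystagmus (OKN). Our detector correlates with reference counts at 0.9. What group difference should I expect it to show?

Best answer: That depends on the slope relating detected to real events, which a correlation doesn't give you. Wherever misses grow with the number of events while false alarms stay level, only part of a real gap survives.

With illustrative values of 70% detection and three false alarms per minute, your musicians would read 15.6 and your controls 8.6. You would publish seven instead of ten.

So expect probably less than ten, by an unknown amount. OKN tends to read high in slow switchers and low in fast ones, though evidence is sparse. Those two errors would explain it without any special loss of brief percepts. To get your own figure, regress OKN rates on reported rates in both groups, and check the line against replay with physical reversals. If the groups share a line, divide the measured gap by its slope and report both values.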